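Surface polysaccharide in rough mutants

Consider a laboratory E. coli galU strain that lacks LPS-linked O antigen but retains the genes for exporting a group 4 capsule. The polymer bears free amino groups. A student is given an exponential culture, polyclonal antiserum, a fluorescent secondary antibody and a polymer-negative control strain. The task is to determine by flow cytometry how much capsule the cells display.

Staining these cells live risks scoring an encapsulated strain as nearly bare, because loose polymer can wash away. Instead, pellet once and fix before washing, agitating 2 × 10^7 cells/mL overnight at room temperature in PBS with 0.5% formalin. Then wash and stain. Formaldehyde probably anchors the capsule through its amino groups, and polyclonal binding can survive this reaction. Fixing only afterward does not restore the signal. As the evidence concerns one polymer, compare live and fixed portions, confirming that specific staining improves while polymer-negative and preimmune controls stay negative.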